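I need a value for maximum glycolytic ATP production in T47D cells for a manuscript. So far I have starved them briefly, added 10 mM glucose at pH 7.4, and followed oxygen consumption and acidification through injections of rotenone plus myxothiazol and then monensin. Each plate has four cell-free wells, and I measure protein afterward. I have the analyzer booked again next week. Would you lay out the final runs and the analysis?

Your only background wells contain no cells, so they cannot reveal acid that drug-treated cells release without sugar. After respiratory inhibition and monensin, that signal can amount to about a sixth of the glucose value. Its source is unknown, and its size has little support beyond one cell line and protocol, so measure it in yours.

1. Add glutamine-only and pyruvate-only cells to every plate, matching the starvation, injections and timing. This is the essential change. Earlier readings cannot substitute, because glutamine wells may read zero until the drugs arrive.
2. Subtract the blanks, then divide acidification (mpH/min) by each medium's own buffering power (mpH/pmol H⁺).
3. Remove respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. With respiration fully blocked this is zero, so it leaves the background untouched.
4. Assign one ATP per proton and divide by protein, giving G for glucose and B for each sugar-free condition. This conversion assumes negligible growth and is fully validated only for glucose.
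5. Tabulate G, B and B/G. Call B an apparent capacity, since it does not show that either fuel supports glycolysis.
6. Calculate G − B within each independent experiment. Describe it as a sensitivity estimate, because the same background may not occur with glucose present. Never subtract B from rates recorded before the drugs.
7. If you report total capacity (the glycolytic plus oxidative maxima) or flexibility indices, compute them with and without B, and keep the claims that withstand both.
8. Because you want an absolute value, compare lactate release with proton production over the same interval in glucose and glutamine wells. Leave out pyruvate, which can become lactate without net acidification. If acid exceeds lactate by about B in the glucose wells, subtraction is supported. If they agree, favor G as it stands.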